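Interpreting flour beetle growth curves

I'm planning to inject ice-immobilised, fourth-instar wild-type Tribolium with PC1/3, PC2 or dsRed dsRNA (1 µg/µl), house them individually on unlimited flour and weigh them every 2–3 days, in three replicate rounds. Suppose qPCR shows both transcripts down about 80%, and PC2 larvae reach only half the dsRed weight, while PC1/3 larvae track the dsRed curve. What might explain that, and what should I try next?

The likeliest explanation is that PC2 is needed to process peptide hormones that support larval growth, while PC1/3 is either dispensable for weight gain or still sufficient at 20% of its normal transcript level. Next, I would confirm the effect with a second, non-overlapping PC2 dsRNA, then score moulting and feeding.

Chilling, needle injury and foreign dsRNA could slow growth a little, but the dsRed larvae receive all three, as do the PC1/3 larvae that keep pace with them. Handling therefore cannot explain a twofold deficit confined to PC2.

PC2 matures many neuropeptide precursors, plausibly including those controlling appetite, insulin signalling and ecdysis. Record moult dates, instar number, retained cuticle and survival, and measure intake with dyed flour or frass output. A weight plateau following a failed moult would point to ecdysis, whereas slow gain between successful moults would favour feeding or metabolism. For PC1/3, try a double knockdown with PC2, matching total dsRNA across groups. A deficit worse than with PC2 alone would suggest overlapping functions.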